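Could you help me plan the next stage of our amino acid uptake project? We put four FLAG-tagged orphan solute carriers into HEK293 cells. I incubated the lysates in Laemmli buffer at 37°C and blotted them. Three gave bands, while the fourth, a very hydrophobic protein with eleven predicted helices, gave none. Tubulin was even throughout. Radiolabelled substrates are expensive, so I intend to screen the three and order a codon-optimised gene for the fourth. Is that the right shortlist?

Blot the fourth carrier again from a fresh pellet prepared at room temperature before you fix the shortlist or order a gene. For now, list its expression as unconfirmed.

Although 37°C is the customary gentle treatment, it can be enough to make a very hydrophobic protein undetectable. Tubulin and the other carriers may tolerate warmth that this one cannot, so you risk dropping a working construct, perhaps the one with the activity you want.

1. Harvest and wash new cells, along with untagged HEK293 cells. Do not reuse the warmed lysate, because the suspected cause, aggregation, may be permanent.
2. Treat the pellets with DNase I before they meet SDS. Otherwise the unheated samples will be too viscous to load well.
3. Mix in an equal volume of room-temperature 2× Laemmli buffer, to reach 2% SDS and 5% β-mercaptoethanol.
4. Divide each lysate immediately. Give one portion about 45 minutes at room temperature and the other the same time at 37°C. If there is only enough for one, leave it unwarmed.
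5. Run matched amounts next to each other and take a long exposure as well as your usual one. Use whichever treatment gives the clearest band that is missing from untagged cells.

Look below the predicted position too, as membrane proteins can appear about 20–25% smaller without being degraded. If there is a band at double the mass, heat a separate portion to 80–85°C. Its loss, with the monomer remaining, supports a dimer.

If a specific band appears, keep all four carriers on the shortlist. If the unwarmed lane is also empty, proceed to immunofluorescence, different extraction or transfer conditions, and checks of the construct and transcript. There is too little evidence to say how often room temperature recovers a band, but one blot will show whether it recovers yours.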